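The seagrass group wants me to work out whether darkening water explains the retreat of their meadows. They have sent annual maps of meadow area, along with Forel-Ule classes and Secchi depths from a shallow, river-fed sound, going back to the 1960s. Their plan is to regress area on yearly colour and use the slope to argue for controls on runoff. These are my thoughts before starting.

The slope is only meaningful if colour was measured the same way throughout. Early observers might have owned just the Forel half of the scale, which stops at 11, and never thought to mention it. Once the Ule half, 12-21, arrived, recorded colour would jump. Any meadow shrinking over those decades would then correlate with a change of kit. Range checks won't reveal that, and colour could still track Secchi depth overall.

My first job is therefore a yearly table of visits with Secchi depth of about 2 m or less, showing how many reached 12. Multiplying each year's visits by the share for similar water in full-scale years gives me an expected count. Near-zero counts against large expectations mean a probable cap, especially alongside surplus 11s or blanks.

That remains an inference, as green blooms also cloud water. I'll see whether the ceiling lifts simultaneously across stations at matched season and transparency.

Capped years come out of the regression altogether, and I'll show the group both slopes. If the usable run is too short, Secchi depth becomes my predictor, though whole-metre readings could conceal changes in the murkiest reaches.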